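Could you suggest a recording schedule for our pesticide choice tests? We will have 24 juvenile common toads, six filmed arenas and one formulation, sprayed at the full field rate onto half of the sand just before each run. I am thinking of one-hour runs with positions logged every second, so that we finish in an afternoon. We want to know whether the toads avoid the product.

Give each batch about 24 hours, with infrared at night. Toads spend around half of the first hour on products they clearly avoid across a day, so an afternoon's null result would speak only for the hour filmed.

Drop the second-by-second logging if it costs effort. A position every 15 or 60 minutes gives nearly the same group mean, though borderline effects can lose significance. Compute each toad's 100 × treated / (treated + clean) time and test against 50% by Wilcoxon signed-rank. Without a full-day pilot supporting shorter runs, schedule four day-long batches.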